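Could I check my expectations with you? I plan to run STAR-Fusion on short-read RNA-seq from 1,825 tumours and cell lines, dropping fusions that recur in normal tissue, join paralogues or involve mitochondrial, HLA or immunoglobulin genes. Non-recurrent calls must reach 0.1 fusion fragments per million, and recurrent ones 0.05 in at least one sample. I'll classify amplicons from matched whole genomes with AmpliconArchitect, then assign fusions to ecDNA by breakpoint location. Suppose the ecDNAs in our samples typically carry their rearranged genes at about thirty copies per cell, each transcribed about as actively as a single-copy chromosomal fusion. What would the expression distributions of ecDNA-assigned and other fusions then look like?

Fusion fragments per million (FFPM) scale roughly with transcript abundance, so thirty copies, each as active as a single chromosomal copy, should give about thirty times the signal. A chromosomal fusion at 0.3 FFPM would have an ecDNA counterpart near 9.

Could the cutoffs hide that difference? In a library of, say, 50 million fragments, 0.1 FFPM is five supporting fragments and 0.05 is two or three. Those thresholds mainly remove weak single-copy fusions, raising the median of the surviving non-ecDNA group and narrowing the observed gap somewhat. To erase it, they would have to sit up near the ecDNA values, whereas the amplified counterpart of even a barely passing fusion would be around 3 FFPM.

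Promoter strength, tumour purity and junction mappability will broaden both groups. Some of the other fusions will also lie on chromosomal amplicons and form a high tail, but that should leave the bulk of their distribution in place.

I'd expect two broad, overlapping distributions on a log scale, with the ecDNA-assigned fusions clearly shifted upward. The other fusions should crowd toward the cutoffs, while the ecDNA group sits roughly an order of magnitude or more above them, reflecting an underlying thirtyfold difference, or about five log2 units.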